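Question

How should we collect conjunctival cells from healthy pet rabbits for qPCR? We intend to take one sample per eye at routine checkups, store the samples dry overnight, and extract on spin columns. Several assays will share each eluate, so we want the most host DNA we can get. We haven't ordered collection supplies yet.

Best answer

You are choosing something to lift scant material out of a narrow space. In such jobs, scraping power covers just one requirement, since the tool must also touch the surface, hold its load and let go in the buffer. Buying the stiffest brush could thus leave you short of template.

In healthy cats, a soft flocked swab gives about five times more conjunctival DNA than a cervical brush, probably helped by a better fit. Abrasiveness is a poor guide there, but for rabbits this is only a suspicion.

Start with a small flocked swab and test it against a brush in opposite, randomly assigned eyes. Use your own extraction, and measure a single-copy rabbit gene in duplicate. You need about 8 × (SD/difference)² + 2 animals, where SD describes the paired Ct differences. Adopt whichever device gives the lower Ct within animals.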